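A hasty reader, seeing few monocytes after human blood cells are labelled overnight with an imaging emulsion, concludes that the donor had few. Yet they may be stuck to the flask, or hiding their identifying marker.

Likewise, a protein can seem scarce in detergent-free worm extract because it is bound to membranes, which the debris-clearing spin removes. In the worms, and possibly the flask, attachment keeps the target out of the sample.

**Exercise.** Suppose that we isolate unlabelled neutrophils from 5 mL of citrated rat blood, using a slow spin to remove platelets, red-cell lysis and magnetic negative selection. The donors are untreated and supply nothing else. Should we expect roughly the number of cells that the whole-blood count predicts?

**Solution.** Here too a fraction is discarded, and whatever clings to it may follow. The magnet corresponds to the clearing spin, and platelets to the membranes. Suspect a shortfall, although this is unproven in rats.

Mouse neutrophils often carry bound platelets and are then recovered poorly, probably because selection removes them. Unlike the worm spin, selection cannot be skipped, so the remedy comes earlier: deplete donor platelets. In mice, about 2 µg/g intravenous anti-GPIbα, hours before bleeding, may more than double yield, on slender evidence.

For rats, count neutrophils and their platelet-positive share before and after selection. If aggregates are common and disappear, pilot an ethically approved, rat-reactive depleting antibody. Require over 90% platelet removal and better recovery without activation.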